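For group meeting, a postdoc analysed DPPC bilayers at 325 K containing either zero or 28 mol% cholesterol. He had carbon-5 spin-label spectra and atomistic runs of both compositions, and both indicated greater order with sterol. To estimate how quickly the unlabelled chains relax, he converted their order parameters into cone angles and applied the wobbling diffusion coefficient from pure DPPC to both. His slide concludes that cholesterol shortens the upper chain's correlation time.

An orientational correlation curve holds two separate pieces of information: its plateau measures confinement, and its decay measures time. By fixing diffusion, he forced the narrower cone to relax sooner. In simulated fluid DPPC, slower diffusion tends to offset that narrowing, leaving the upper chain far more ordered but with about the same effective time. The nitroxide is no substitute, since it slows by around a factor of two.

He should return to the trajectories and take u as the unit cross product of the two C–H bonds at sn-2 carbon 5. For the label, he should cross the two N–C bonds. Next he should compute C(t) = ⟨P2(u(0)·u(t))⟩, where P2 is the second Legendre polynomial, averaging across molecules and origins. Provided it flattens, he can fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². The revised slide should show S and wτ1 + (1 − w)τ2 for all four curves.

Not every laboratory finds this cancellation, so he should test his host times against NMR relaxation data.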